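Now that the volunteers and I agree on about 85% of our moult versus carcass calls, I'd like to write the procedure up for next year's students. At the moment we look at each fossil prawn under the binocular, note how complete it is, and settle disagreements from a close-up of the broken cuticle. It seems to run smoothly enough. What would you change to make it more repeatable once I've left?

The main change I'd make is to replace the broken cuticle tie-breaker with a written key of diagnostic features. Prawn moults can keep even the fine inner layers, so layering doesn't justify even "probable carcass", and apparent thickness varies with body region and fracture angle. Completeness is also a weak guide, because a fresh moult can be whole and a decayed carcass can be in pieces. Your 85% is encouraging, but people trained together can share the same mistakes.

Have students score muscle, gut fill, carapace displacement or loss, and separation between carapace and abdomen, each as present, absent or not visible. Muscle or gut fill means a carcass. A well-exposed body without muscle indicates a moult only if your beds routinely preserve muscle. An empty shell with the carapace missing or swung away from an otherwise articulated body is a probable moult, given quiet water and rapid covering. Anything conflicting or too poorly exposed is indeterminate, and students should know that this is a perfectly good answer. Fix the magnification and lighting, say 10 to 20 times with a low-angle lamp and then 365 nm UV, and keep completeness as a separate note. Both muscle and cuticle can glow, so look for fibres.

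Rescore the specimens you settled from the broken edge. If you want to keep any cuticle feature, test it first with polished sections from at least five clear carcasses and five convincing moults of similar size, cut square through the same part of the carapace. Thickness needs many more. If they separate, and the close-ups give the same answers, keep the tie-breaker for that spot only. Otherwise, leave disputed specimens indeterminate.

Before you go, assemble about twenty reference specimens with annotated photographs, including awkward ones, plus a separate test set of thirty with the answers hidden. Ask newcomers to match about 27 before working alone. After that, have a second person score one specimen in five blind, keeping both original calls. Report Cohen's kappa alongside percentage agreement, since 85% can arise largely by chance when one category dominates. Around 0.7 or better is a reasonable target.

Finally, hand the draft to someone new and watch them do ten specimens without helping. Wherever they hesitate, add a sentence or a photograph.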